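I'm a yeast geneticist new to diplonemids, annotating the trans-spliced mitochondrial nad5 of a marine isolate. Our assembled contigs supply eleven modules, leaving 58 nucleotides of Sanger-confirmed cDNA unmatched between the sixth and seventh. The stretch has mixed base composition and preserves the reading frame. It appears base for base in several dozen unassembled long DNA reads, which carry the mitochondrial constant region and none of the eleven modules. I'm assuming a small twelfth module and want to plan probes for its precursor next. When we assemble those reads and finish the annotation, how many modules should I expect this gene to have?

Diplonemid mitochondrial genes come in pieces, typically carried in cassettes on circular chromosomes that share long constant regions. An assembler can easily collapse those shared regions and drop a short unique cassette, so a module turning up only in unassembled reads is unsurprising.

What else could put 58 nucleotides into the cDNA? Uridines can be appended at module junctions, but that would give a run of T, and this stretch has mixed composition. Substitution editing can disguise a module, but an exact DNA match leaves nothing for editing to explain. A reverse transcription or PCR artefact is also unlikely to preserve the frame while inserting a separately encoded sequence precisely between two modules.

The more interesting possibility is that the gap holds several tiny modules, since some diplonemids fragment their genes very finely and similarity searches miss the smallest pieces. With only the cDNA, I would take that seriously. But separately encoded pieces would be scattered in the DNA, and here all 58 bases occur contiguously in several dozen reads. That is far beyond chance matching or an occasional chimeric read.

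Could those reads represent a DNA copy of the spliced transcript, perhaps in the nucleus? Such a copy should usually bring along parts of the neighbouring modules. These reads carry none of the eleven, and they do carry the mitochondrial constant region, just as a separate chromosome with its own cassette would. A length of 58 nucleotides is also reasonable for one diplonemid module.

I therefore expect twelve modules, with high confidence given that the other eleven account for the rest of the transcript. The new one becomes module seven, and the former seventh to eleventh become eight to twelve. I would assemble those reads and proceed with the precursor probes, using the module and its unique cassette flanks.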